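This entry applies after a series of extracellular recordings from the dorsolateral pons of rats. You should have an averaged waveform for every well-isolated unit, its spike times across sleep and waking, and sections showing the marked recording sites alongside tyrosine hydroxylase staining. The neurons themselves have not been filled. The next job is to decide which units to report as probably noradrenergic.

1. Filter every unit at 0.3–3 kHz and turn its main peak upward. Filtering changes shape, and the values below assume this band and glass electrodes.
2. From a consistently defined onset, measure D2 to the baseline crossing after the peak and D3 to the following trough. Noradrenergic-type spikes have an ordinary first phase but a delayed trough.
3. Calculate D3/D2, which is the decisive measure. An ordinary spike stretches as a whole, so a slow one can pass a width cutoff while its ratio stays near 1.5.
4. Plot a histogram of the ratios while blind to sleep-wake firing. Take values above about 1.7 as candidates, shifting the boundary to your own gap because it lacks independent validation. Without a gap, do not split the units.
5. Keep candidates that have no notch, since demanding one can discard most of the cells you want.
6. Report candidates as putative noradrenergic only if their sites lie among tyrosine hydroxylase-positive neurons, because other cells can share this shape.
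7. Rerun the analysis with borderline units reassigned to learn whether your conclusions depend on them.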